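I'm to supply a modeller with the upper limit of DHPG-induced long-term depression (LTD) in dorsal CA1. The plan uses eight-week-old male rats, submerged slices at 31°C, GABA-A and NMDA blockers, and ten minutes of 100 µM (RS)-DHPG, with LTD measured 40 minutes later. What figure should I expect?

I'm being asked for a limit, using a dose whose reputation for saturation comes from a different measurement. One response can flatten while another is still growing, and then the supposed limit comes out too low.

That is so here, although nobody knows why. Receptor assays are close to their maximum at 100 µM, but the EC50 for LTD is about 120 µM dorsally, and about 70 µM ventrally. In sagittal slices, I should expect perhaps 20–25% depression, a little under half of what is possible. The model's synapses would be far too resistant to weakening.

For the real limit I need about 1 mM, where the sparse evidence suggests something near 55–60% in sagittal slices, though other cuts may differ. I'll dissolve 3.7 mg freshly in 20 ml of saline, check the pH, and confirm that mGlu1 and mGlu5 antagonists together block the effect. Separate slices will get 3 mM, and I'll send the figure only if their LTD is similar.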